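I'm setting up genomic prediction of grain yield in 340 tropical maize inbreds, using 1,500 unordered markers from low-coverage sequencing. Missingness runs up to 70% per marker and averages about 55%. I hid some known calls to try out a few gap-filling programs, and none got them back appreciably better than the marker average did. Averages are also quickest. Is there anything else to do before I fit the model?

With over half your calls absent, poor recovery is expected, and it does not show that averages will predict yield equally well. Heavy missingness is where multivariate imputers usually have their largest predictive edge. The model combines relationship information from all markers, so even a median recovery R² around zero can accompany better predictions.

Rerun your comparison with yield as the score. Keep all 1,500 markers, save one set of repeated cross-validation folds, and fit GBLUP to each program's output and to the averages. Take whichever gives the highest correlation with withheld yields, checking within heterotic groups too. The improvement may be worthwhile or nil, and this is how you find out.

Make random forest regression your main contender. Give it every inbred and no phenotypes. Seed the gaps with averages, then update markers from fewest gaps to most, growing 100 trees on each marker's known calls with the others as predictors. Leave the decimals. Allow ten iterations, but once sum((new − old)²)/sum(new²) turns upward, take the previous iteration.

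Even if it wins, do not treat its individual calls as verified genotypes.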